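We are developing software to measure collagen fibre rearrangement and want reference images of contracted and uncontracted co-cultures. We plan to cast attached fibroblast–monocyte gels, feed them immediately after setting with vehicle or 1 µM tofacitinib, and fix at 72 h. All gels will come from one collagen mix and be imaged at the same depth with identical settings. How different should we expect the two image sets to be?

Batch and imaging artefacts come to mind first, but a common collagen mix and fixed acquisition settings deal with those. What is less secure is relying on something done in the first hour to control behaviour two days later. Cultures change over such a span, and knowing that a compound can stop a response does not tell you that it will do so from any starting point.

Your "uncontracted" reference depends on exactly that assumption. I would expect both sets to contract, and their fibre patterns may well look alike. You could then blame the software for missing a difference that was never there, or train it on wrongly labelled images.

Tofacitinib at 1 µM does largely prevent contraction in this system when added at 24 h. Given only on day 0, it does not. This could not be guessed from other inhibitors, since TGF-β receptor blockade works early and fails a day later. Drug loss is just one untested explanation, so topping up from the start may not replace waiting.

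Cast three sets, for vehicle, day 0 dosing and delayed dosing. Leave the last without drug for 24 h, then add 10 µL of 100 µM tofacitinib per millilitre of gel plus medium, keeping the old medium and matching vehicle throughout. As the timing has limited support, scan the plates daily, and accept the delayed gels as your uncontracted reference only once their 72 h areas confirm it.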